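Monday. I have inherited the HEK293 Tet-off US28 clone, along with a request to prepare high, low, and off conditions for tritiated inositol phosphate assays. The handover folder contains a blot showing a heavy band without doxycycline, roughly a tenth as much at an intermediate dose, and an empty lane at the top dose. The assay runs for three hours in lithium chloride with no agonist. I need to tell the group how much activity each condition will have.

I am tempted to write down 100%, 10%, and zero, but the middle figure could be fivefold too low. US28 is so active that much of the protein is effectively spare, probably because a little nearly saturates G protein, phospholipase C, or labeled substrate. I will pencil in about half the signal for the low condition, and I will warn everyone that the cells with no band may still signal strongly.

That estimate has a narrow basis and the mechanism is unproven, so I need a curve for this clone.

1. I will set up zero doxycycline and a range from 1 to 1000 pg/ml, adding doses where protein drops fastest, perhaps between 10 and 100 pg/ml.
2. I will blot sister wells alongside each assay. Several exposures and serially diluted lysate will let me quantify weak bands and find my detection limit, though only for total receptor rather than surface receptor.
3. For each well, I will divide inositol phosphate counts by total incorporated label.
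4. My background will come from cells lacking the US28 construct. Subtracting the top dose could erase real signaling from leaky expression.
5. I will calculate S = (treated − background)/(untreated − background) and plot it against R, the fraction of protein left.
6. I will interpolate my working doses from the data, trying S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau. With K = 0.1 and R = 0.1, S is 0.55. I must fit my own K and inspect the low end separately.

A coupling-defective receptor should lose the residual activity, which would confirm its source. A lithium chloride time course will show whether substrate depletion is flattening my highest readings. For the off condition, I will give the group receptor-null cells.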